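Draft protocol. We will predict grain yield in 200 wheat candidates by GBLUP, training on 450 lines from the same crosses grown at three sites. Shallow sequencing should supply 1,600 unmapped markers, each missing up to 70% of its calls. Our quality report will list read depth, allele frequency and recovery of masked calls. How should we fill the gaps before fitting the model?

Comments. Poor relatedness between training lines and candidates is the usual fear, but these come from the same crosses.

More important is that the report grades inputs singly, while the model uses them together. Estimates that are nearly worthless alone can be useful in bulk, probably because traces of signal accumulate. Here the inputs are imputed calls, and GBLUP pools them into relationships among lines. With so many gaps, the report may make every imputer look useless. You would then settle for marker means, which pull lines toward the average, and could rank candidates less accurately.

A median masked-call R² near zero doesn't disqualify an imputer. The advantage over means tends to be largest under heavy missingness, just where recovery looks worst.

1. Keep markers with up to 70% missing, and impute all 650 lines together without phenotypes, leaving values continuous.
2. Start from means and run random forest regression, with 100 trees per marker, working from least to most missing.
3. After each pass, compute sum((new − old)²)/sum(new²). When it first rises, keep the previous matrix, and otherwise stop at ten passes.
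4. Compare against mean filling on identical, repeated folds, and adopt whichever predicts yield better.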